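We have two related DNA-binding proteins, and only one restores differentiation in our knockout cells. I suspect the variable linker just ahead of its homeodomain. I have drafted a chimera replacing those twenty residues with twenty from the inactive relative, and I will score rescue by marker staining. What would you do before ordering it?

Mark the entire basic cluster beside the linker in each parent, and cut outside it. Align the clusters end to end, opening a gap within the shorter. Keep donor sequence only up to its cluster, then continue with the recipient's intact cluster, even if you no longer exchange twenty for twenty.

Forcing equal numbers can slip in a charged residue from a longer donor cluster and make a helpful linker seem essential. How widely this affects activity is unknown, so stain for rescue with and without any borderline residue, against equally expressed wild type.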